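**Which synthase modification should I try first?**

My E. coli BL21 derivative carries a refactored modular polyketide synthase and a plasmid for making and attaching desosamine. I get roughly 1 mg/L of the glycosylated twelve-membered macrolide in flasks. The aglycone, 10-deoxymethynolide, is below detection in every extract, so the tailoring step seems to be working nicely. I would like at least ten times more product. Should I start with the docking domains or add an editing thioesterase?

**Best answer**

Reading those clean extracts as proof of ample sugar could send you after a gain of less than twofold while you overlook a tenfold one. Adding sugar genes can cut total polyketide output to a few percent of its former level, with everything that remains still glycosylated. I would work in this order.

1. **Find out how much output you lost.** Grow your producer beside a matched strain without the sugar genes. Calculate R = (glycoside + leftover aglycone) / (aglycone in that control), all in molar units. Calibrate the compounds separately and check recovery with spiked broth, because the amino sugar alters ionization and extraction. If R is far below one, tackle sugar metabolism. Take 1/R as approximate headroom, without counting on recovering all of it.

2. **Delete the competing pathways.** This is the change that matters most. Knock out whichever of rmlC, wecDE and vioAB your host has, since they divert TDP-4-keto-6-deoxy-D-glucose. Leave rmlA and rmlB intact to supply it.

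3. **Widen your assay.** A 10- to 20-fold rise could saturate it. Run your normal dilution plus further tenfold and hundredfold dilutions, covering about 0.5 to 30 times the parent titre, or 100 times for combined changes.

4. **Try more sugar gene copies in the deletion host.** A plasmid on top of an integrated operon is one option. Cutting copy number to ease burden while the drains remain can actually lower titre.

5. **Return to the synthase.** A tuned editing thioesterase and native docking domains may each add some tens of percent, which is worth stacking on the sugar gains.

Test every change against its parent in biological triplicate, choose by absolute glycoside titre, and update R.

These expectations rest mainly on one desosamine pathway in one host lineage in flasks, and why output falls is unexplained. Expect less if your R is near one or your host already lacks those pathways.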